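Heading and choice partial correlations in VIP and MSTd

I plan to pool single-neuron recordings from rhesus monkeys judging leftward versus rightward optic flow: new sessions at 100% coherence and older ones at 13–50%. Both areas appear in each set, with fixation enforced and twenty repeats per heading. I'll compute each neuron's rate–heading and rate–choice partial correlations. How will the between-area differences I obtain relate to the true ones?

The first thing I would weigh is the mixture of coherences. Weaker motion generally flattens heading tuning relative to response variability, lowering heading partial correlations, and it can shift choice correlations too. To create or reverse an area difference, though, coherence would have to be substantially confounded with area, or affect the areas very differently. You have both areas in both sets, so the shift should be largely shared. As a rough illustration, if coherence changed a correlation by 0.2 and the areas' shares of high-coherence cells differed by 20 percentage points, the bias would be only 0.04. That would matter only for a subtle difference.

Heading and choice are also correlated with each other, especially when the task is easy. Partial correlation separates them using trials where choice varies at a given heading, so sessions with few errors give noisy choice estimates. Provided your headings span threshold, twenty repeats should be adequate for population comparisons. The remaining noise adds a floor to squared or absolute correlations in both areas, which tends to soften a contrast without reversing it.

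I would expect your between-area differences to have the true direction and approximately the true size, averaged over the coherences you sampled, with some extra scatter and perhaps mild compression. Pooling is reasonable. Include coherence as a factor, which handles unequal sampling, and show the area contrast within each set. The absolute correlations will describe your stimulus mixture, so give the coherences alongside them.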